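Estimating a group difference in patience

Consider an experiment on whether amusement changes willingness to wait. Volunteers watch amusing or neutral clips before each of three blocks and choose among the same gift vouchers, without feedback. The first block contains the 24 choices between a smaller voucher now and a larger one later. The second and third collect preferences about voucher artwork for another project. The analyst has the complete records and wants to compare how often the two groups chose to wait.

Most analysts would pool all the waiting choices and compare the groups, and here that is correct. Pooling can understate an effect when critical trials extend over successive blocks, because mood's influence on choices may fade even as new clips refresh the ratings. In this experiment, every waiting choice falls in the first block, so later fading cannot touch the estimate. Use all 24 choices in a logistic regression with mood group as the predictor and a random intercept for each volunteer, and report the group effect with its confidence interval.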